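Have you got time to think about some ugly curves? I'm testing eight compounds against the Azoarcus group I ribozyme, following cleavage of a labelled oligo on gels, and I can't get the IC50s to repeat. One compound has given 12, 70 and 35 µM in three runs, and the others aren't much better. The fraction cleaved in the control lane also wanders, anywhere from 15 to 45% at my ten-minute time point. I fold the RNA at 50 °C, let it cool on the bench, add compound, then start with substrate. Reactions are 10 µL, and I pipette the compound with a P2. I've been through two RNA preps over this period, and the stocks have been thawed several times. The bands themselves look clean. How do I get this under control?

My best bet is inconsistent folding. Your control varies threefold without compound, so fix that before running more curves. I'd work in this order.

1. Standardize the fold, since bench cooling and prep differences change the active fraction. Use one prep and a thermocycler with a heated lid: 50 °C for 20 to 30 minutes with 10 to 15 mM MgCl2 present, then ten minutes at assay temperature. Run reactions in the block too.
2. Stop pipetting tiny volumes. Make serial dilutions in DMSO, dilute each into buffer, and add 5 µL to a 20 µL reaction. Match DMSO throughout and fix preincubation at 15 minutes.
3. Measure early, because 45% cleavage is outside the linear range and inflates IC50s. Choose a time giving under 20%, stagger starts, and quench in formamide with EDTA in excess over Mg.
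4. Make fresh single-use stocks, as DMSO absorbs water and compounds drop out. Check the buffer dilutions for cloudiness too.

To locate the scatter in an afternoon, fold each prep three times and run duplicate controls from each. Disagreeing duplicates indicate pipetting or timing, differences between folds indicate folding, and a consistent offset indicates the prep.

Then repeat one compound on three days, aiming for agreement within twofold. If controls tighten but IC50s still wander, try 0.01% Triton X-100 to check for aggregation.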